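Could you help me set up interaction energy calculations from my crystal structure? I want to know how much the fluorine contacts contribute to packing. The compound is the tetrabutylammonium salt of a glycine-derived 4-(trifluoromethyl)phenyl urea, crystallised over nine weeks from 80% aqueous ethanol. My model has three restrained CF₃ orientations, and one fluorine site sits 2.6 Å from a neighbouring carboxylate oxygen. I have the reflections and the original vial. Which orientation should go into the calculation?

Possibly none of them. That contact is too short for an ordinary F···O interaction but suits an acid donating a hydrogen bond to a carboxylate. Over weeks in wet ethanol, a salt like yours can have its CF₃ hydrolysed to COOH. Three restrained orientations could absorb the misfit, leaving you calculating energies for atoms that are absent. The reaction is sparsely documented, so let your sample decide.

First, delete every fluorine site, refine, and view the difference density. An acid shows two maxima coplanar with the central carbon and its attached ring atom, roughly 1.21 and 1.31 Å out and 123° apart. CF₃ shows a tripod at about 1.33 Å, or a smeared ring.

Next, obtain accurate negative-ion electrospray masses for the liquor and, separately, some washed crystals. Look for a species 23.998 Da lighter than the parent.

If you find carboxyl, refine two unrestrained oxygens, locate the proton and recheck charge balance. Then calculate hydrogen-bond energies for that new compound. If fluorine is confirmed, try two orientations and calculate each separately.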